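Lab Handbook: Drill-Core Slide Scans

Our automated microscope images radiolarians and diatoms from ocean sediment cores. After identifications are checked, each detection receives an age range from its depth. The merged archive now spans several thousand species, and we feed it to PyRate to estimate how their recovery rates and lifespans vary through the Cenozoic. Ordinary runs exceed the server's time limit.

1. Choose the Gibbs sampler and disable Gamma rate variation among species (-mG). Combining them risks false convergence, whereas Gibbs alone gives practically the same answers as Metropolis-Hastings.
2. Superimpose preservation curves from ten age-randomised replicates before merging them. Individually steady runs can disagree enormously, so one good trace proves little.
3. Investigate large gaps by repeating chains with ages held identical, which isolates sampler trouble. Evidence comes from genus-level compilations, so cores need this check too.
4. Record that species were assigned equal preservation, because that assumption remains untested.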